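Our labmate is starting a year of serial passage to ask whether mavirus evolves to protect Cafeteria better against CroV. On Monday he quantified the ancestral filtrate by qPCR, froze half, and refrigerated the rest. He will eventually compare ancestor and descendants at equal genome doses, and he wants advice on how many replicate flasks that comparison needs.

Secure the ancestor first. Freezing reportedly inactivates free mavirus, which would make the descendants look improved however many flasks he used. This is thinly documented, so he should try propagating a thawed sample. He should also double-filter the refrigerated portion at 0.22 µm now, let it integrate for a week without CroV in cells lacking inducible virophages, and freeze sequence-checked carrier clones. Next year, he can induce them with CroV, amplify ancestor and descendants once at MOI 0.01 or lower with CroV at 0.1, and compare fresh harvests. A trial recovery and protection assay will supply the variance for choosing replicate numbers.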